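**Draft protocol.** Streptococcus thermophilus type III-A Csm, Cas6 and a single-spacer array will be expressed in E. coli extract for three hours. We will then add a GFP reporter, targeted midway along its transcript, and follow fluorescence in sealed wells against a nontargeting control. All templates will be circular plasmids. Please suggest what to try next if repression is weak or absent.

**Comments.** Template digestion by RecBCD is the usual suspect in this extract, but that enzyme needs DNA ends, and your templates are circular.

More troubling is the assumption that giving an inhibitor time to form can only help. Staging a reaction also changes the conditions under which its parts meet, so the same delay can improve one assay and spoil another.

Your first incubation is such a delay. It strengthens repression by Cascade but can erase repression by Ligilactobacillus salivarius Csm. The cause is unknown, so for your species this is only a suspicion, but you could end up scoring an active complex as inactive. I would begin with simultaneous addition. If you keep the draft and it disappoints, proceed in this order:

1. Repeat with all plasmids added at time zero, using 1 nM effector and 0.5 nM reporter. Read at once, and for 16 hours at 29°C.
2. Try several early targets whose flanks don't pair with the crRNA tag. Limited evidence suggests that late sites can miss activity.
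3. With a working guide, compare both schedules, each against its own nontargeting control. Restore pre-expression only if that comparison supports it.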